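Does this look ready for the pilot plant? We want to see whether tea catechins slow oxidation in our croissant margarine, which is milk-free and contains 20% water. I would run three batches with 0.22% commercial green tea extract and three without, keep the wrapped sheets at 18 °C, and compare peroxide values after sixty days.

Add controls at the extract's pH. Around your dose, one commercial green tea extract takes the water in milk-free margarine from nearly pH 8 to just above 4, despite the weak acidity of catechins. Such a shift leaves a simple with-and-without trial testing two changes together.

Find your own lot's value by dissolving 11 g/L in plant water and measuring it against the water alone. Then book three more extract-free batches with their water adjusted to that reading, and use them as the reference for antioxidant activity on day sixty.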